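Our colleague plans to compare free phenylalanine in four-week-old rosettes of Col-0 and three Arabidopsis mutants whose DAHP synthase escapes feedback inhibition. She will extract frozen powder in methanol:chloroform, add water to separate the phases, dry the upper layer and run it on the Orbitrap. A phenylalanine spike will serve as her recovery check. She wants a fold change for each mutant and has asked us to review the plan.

Replace the water with pH 10 buffer, and make the resuspension alkaline too. Deregulating this enzyme raises arogenate about a hundredfold, and unbuffered preparation turns about half of it into phenylalanine. Her mutants could read up to sixfold too high while the spike recovers perfectly well. The two changes together hold conversion to 1–5%.

She should keep tubes on ice and spin at 4 °C. After extraction, 175 µL of supernatant receives 75 µL of chloroform and 135 µL of 1% 2-amino-2-methyl-1-propanol, pH 10. She then vortexes, centrifuges, freeze-dries 250 µL of upper phase and dissolves it in 100 µL of 80% methanol with 1 mM NaOH.

The preserved arogenate produces phenylalanine ions after the column, so the compounds must be resolved, for example by PEEK-lined zwitterionic HILIC. Of the two negative-mode peaks at m/z 164.071, she should integrate only the one at her phenylalanine standard's retention time. Fragmentation cannot distinguish them.

Col-0 is not automatically free of the bias, so we recommend proceeding with all four genotypes prepared this way.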